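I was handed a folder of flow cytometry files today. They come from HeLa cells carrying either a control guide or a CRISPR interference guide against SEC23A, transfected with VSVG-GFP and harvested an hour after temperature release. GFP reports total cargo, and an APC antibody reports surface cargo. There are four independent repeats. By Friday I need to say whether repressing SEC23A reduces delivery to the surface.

My usual narrow GFP gate could hide this phenotype, as could one overall median. SEC23B probably keeps up until cargo becomes abundant, so I might see 10% inhibition in moderate cells and 30% in bright ones. Those guesses are weakly supported, so I'll plot transport against GFP.

I'll keep bright, on-scale, live singlets and draw three GFP gates shared within each repeat, with high starting at the cargo-positive controls' 80th percentile. For each gate separately, I'll report median background-corrected APC/GFP relative to control. I'm committing now to high as the main comparison.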